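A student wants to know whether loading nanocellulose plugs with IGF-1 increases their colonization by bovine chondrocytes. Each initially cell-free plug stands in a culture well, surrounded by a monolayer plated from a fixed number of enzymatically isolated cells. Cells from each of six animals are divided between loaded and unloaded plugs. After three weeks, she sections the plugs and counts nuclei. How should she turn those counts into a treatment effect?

A hasty verdict that these counts are distorted by tissue breakdown would discard a sound comparison. That concern belongs to cartilage explants cultured for weeks, and following the cells from their source shows why.

As a rough model, write the count as N = S × p × g × f. Here S is the supply of free cells, p is the fraction that reach the plug and attach, g is their net multiplication there, and f is the fraction sampled by sectioning. With identical sampling, f cancels, leaving a treated-to-control ratio equal to the ratio of S multiplied by the ratio of p × g.

In an explant, S appears to grow as the articular surface erodes. A protective factor can lower S and therefore N, even if it attracts cells. Laboratories have obtained mixed results on this, so anyone using explants should check by grading erosion and counting cells in the same sections.

This student plated isolated cells in equal numbers. There is no articular surface to erode, and the starting supply is the same in both groups. The ordinary comparison therefore applies.

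1. Code the slides and count equally spaced sections, so that sampling is alike in both groups.
2. Tally surface and interior cells separately, because nanocellulose pores are probably too small to admit chondrocytes.
3. Average the sections for each plug, then the plugs for each animal and treatment, because the animals are the independent replicates.
4. For each animal, calculate d = loaded mean − unloaded mean.
5. Report the mean of d with its 95% confidence interval, mean ± 2.57 × s/√6, where s is the standard deviation of the six differences.

An interval wholly above zero supports increased colonization. Because cells can divide both in the monolayer and on the plug, attributing that increase specifically to migration requires a separate measurement.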